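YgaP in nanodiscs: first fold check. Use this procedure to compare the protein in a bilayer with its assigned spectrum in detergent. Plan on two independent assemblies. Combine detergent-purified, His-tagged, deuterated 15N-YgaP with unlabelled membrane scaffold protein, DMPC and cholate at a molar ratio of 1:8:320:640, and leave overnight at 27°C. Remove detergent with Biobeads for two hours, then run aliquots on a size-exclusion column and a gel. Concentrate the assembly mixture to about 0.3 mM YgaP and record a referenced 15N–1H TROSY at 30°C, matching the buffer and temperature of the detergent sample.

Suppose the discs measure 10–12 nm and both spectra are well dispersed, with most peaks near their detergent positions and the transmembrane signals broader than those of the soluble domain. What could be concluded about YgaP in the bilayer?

YgaP is folded in the bilayer and keeps broadly the same structure as in detergent, provided both assemblies agree.

Amide shifts are sensitive to local conformation, so good dispersion and similar positions under matched conditions argue against a major rearrangement. A diameter of 10–12 nm fits properly formed discs. The transmembrane signals should be broader because the helices tumble with the whole disc, while the soluble domain has some motion of its own.

At two scaffold proteins per disc, the mixture contains about four discs per YgaP, so most are empty. Could these spoil the comparison? Scaffold and lipid together reach roughly 120 mg/mL, enough to raise viscosity and broaden lines. However, empty discs carry no 15N label, and slower tumbling does not itself move peaks. They would matter if signals became too broad to locate or interactions altered the protein, and the resolved, largely unshifted peaks indicate neither.

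Transfer assignments for well-separated peaks and map any that move onto the sequence. Detailed helix packing would require distance restraints.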